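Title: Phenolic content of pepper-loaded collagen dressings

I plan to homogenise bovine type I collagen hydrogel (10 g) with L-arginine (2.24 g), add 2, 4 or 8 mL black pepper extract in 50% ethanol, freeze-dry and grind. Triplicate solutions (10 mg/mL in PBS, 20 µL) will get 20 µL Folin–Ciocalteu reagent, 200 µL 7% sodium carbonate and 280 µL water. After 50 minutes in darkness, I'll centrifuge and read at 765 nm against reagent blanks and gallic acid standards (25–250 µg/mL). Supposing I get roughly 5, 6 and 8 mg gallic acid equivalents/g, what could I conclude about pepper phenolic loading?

Folin–Ciocalteu measures reducing capacity, and your reagent blank contains none of the dressing, so any response from the matrix will be counted as phenolics. Collagen has little tyrosine and essentially no tryptophan, and arginine reacts only weakly, so I would not expect much colour per gram. However, arginine probably makes up most of your dry powder. Your readings correspond to just 50–80 µg/mL gallic acid in a solution containing 10,000 µg/mL of dressing. A matrix response only 0.4% that of gallic acid by weight would supply half or more of the signal.

Your numbers suggest a background of that size. Quadrupling the extract raises the result only 1.6-fold, and the three points fit a line with a slope of 0.5 mg/g per mL and an intercept of 4 mg/g at zero extract. Added pepper solids should be too small a share of the dry mass to explain that. The intercept could come from matrix reduction or residual haze, although extrapolation cannot identify its source.

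Recovery is the other uncertainty. Phenolics can bind collagen or oxidise in the alkaline arginine mixture, so the assay sees only what survives and is accessible. Recovery that changed with dose could also distort the intercept, though a constant background explains the straight line more simply.

You can conclude that Folin-reactive material rises with extract dose, but you cannot report 5, 6 and 8 mg/g as pepper phenolic loading. The likeliest pepper contribution is roughly 1, 2 and 4 mg gallic acid equivalents/g, on top of about 4 mg/g of background. Confirm that by taking an extract-free collagen–arginine dressing, made with matching ethanol, through the whole procedure and subtracting its reading. Assay the extract alone and spiked into that blank as well, so you can compare the recovered amount with what you added.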